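Dear student,

When does repeating a measurement stop helping? One way of sequencing the tails of messenger RNAs can find abundant uridine at the first position, where other methods find little. Nobody knows why, and reading the same library more deeply just repeats any bias.

Likewise, two spectrometers with different optics can disagree about a crop's water content, possibly through stray light, though each repeats itself nicely. In both cases, repetition leaves the method untested. Now consider your plan.

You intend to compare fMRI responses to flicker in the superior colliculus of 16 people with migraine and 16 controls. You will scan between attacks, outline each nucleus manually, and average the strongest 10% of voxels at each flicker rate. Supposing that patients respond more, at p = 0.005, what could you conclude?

Your outlining procedure is your library preparation or your optics: everyone passes through it, so the p-value says nothing about changing it. You might credit migraine with an increase peculiar to that procedure.

I can only suspect this for your nucleus. But next door, in the inferior colliculus, a tinnitus increase obtained your way can vanish under a shared template and fixed voxels. The evidence is slim and the cause unknown, but the outline seems most influential and can shift patients more than controls. You therefore can't subtract one offset, as you might between spectrometers.

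Name your primary analysis now. Then cross blind manual outlines and a template with two selections, one per flicker rate and one fixed across rates. If the increase keeps its sign and approximate size under both outlines, state it firmly. Otherwise, call it method-dependent.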